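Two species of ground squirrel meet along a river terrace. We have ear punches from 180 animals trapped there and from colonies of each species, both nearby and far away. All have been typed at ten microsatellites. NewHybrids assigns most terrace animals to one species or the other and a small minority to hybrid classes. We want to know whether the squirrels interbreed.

Reading those assignments as ancestry could invent a hybrid zone. Microsatellites repeatedly gain and lose repeats, so isolated species acquire alleles of equal length. Across just ten loci, some pure squirrels will carry several lengths typical of the other species. Their genotypes fit a hybrid class, sometimes with high probability.

If each pure animal is miscalled with probability f, then N pure animals yield N × f false hybrids. Limited evidence suggests f can reach about 0.1, which would give 18 here without any interbreeding.

It follows that you must measure your own f. Simulate parentals, F1s, F2s and backcrosses from the reference colonies, analyze them with unchanged settings, and divide the parentals called hybrids by all parentals simulated. Your observed count must exceed N × f beyond its uncertainty.

Real ancestry is also independent of the analysis, so compare Structure at K = 2, rerun without references and on subsets, and distrust shifting calls. Those made only by NewHybrids stay unresolved, because Structure misses some hybrids. Finally, chance sharing averages out over many loci, so seek confirmation with thousands of SNPs. Until then, the hybrids are putative.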